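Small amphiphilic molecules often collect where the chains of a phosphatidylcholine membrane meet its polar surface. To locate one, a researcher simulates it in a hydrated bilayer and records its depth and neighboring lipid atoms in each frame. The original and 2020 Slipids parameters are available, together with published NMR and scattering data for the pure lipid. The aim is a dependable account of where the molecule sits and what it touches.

Depths and contacts are differences between solute and lipid coordinates, so they inherit errors in the lipid's shape. The glycerol backbone connects the headgroup to both chains, which means that refitting it can improve headgroup order while displacing the esters. In POPC, the 2020 update does just this. Area reflects lateral packing and stays almost constant, so more local tests are needed.

To attribute differences to parameters, everything else must match. Run both versions without solute, using Verlet lists, particle-mesh Ewald and dispersion corrections, with electrostatic and van der Waals cutoffs of 1.4 nm.

NMR couplings report a time average over each C–H bond's angle θ to the membrane normal. The corresponding simulated quantity is S = ⟨3cos²θ − 1⟩/2. Averaging |S(simulation) − S(NMR)| over the whole lipid lets one region compensate for another, so form three averages, covering headgroup plus glycerol, sn-1 and sn-2. Expect the update to lower the first and raise the second about fourfold.

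A chain leaving the backbone in a biased orientation makes partner hydrogens inequivalent. Therefore, subtract their S values at C2 and at C3, treating gaps over 0.02 as splitting. The update creates artificial splitting in sn-1, while upper sn-2 is imperfect in either version.

The same geometry determines depth. Since sn-1 continues inward while sn-2 starts more nearly along the surface, the sn-1 ester should be deeper. Obtain both ester density profiles, measure their mean distances from the center, and require |z(sn-2)| − |z(sn-1)| to be positive beyond block-averaged uncertainty. Repeat for the terminal methyls. The update loses both offsets.

Depth also needs a sound overall scale. Check head-to-head thickness and Luzzati thickness, the span between half-bulk water densities, against measurements interpolated to your temperature.

Finally, choose by the segments the solute touches. Near the esters, that favors the original, with glycerol contacts reported as uncertain. Support is limited to POPC near 300 K, the offset is reasoned, and solute effects are untested, so confirm chain-specific conclusions with both versions.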